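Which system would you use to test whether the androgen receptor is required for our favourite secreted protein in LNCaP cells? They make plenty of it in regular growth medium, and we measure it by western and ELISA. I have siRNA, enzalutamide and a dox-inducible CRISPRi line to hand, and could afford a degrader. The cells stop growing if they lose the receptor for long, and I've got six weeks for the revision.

I'd buy the degrader and use enzalutamide as the independent check. A degrader such as ARV-110 removes most of the receptor within hours, so you can measure your protein before growth arrest muddies the result. Both siRNA and CRISPRi take days, making those effects harder to separate.

Start in regular growth medium, since the cells already make the protein there. Pilot 10, 30, 100 and 300 nM, blot for receptor at 4, 8 and 24 hours, and take the lowest dose giving near-complete loss. Start the enzalutamide work at 10 µM while the order ships.

For the main experiment, pretreat with vehicle, degrader or enzalutamide for about 8 hours, wash, and add fresh medium with drug so that previously secreted protein doesn't hide a fall. Collect at 24 hours, replace the medium and collect again at 48. Run the ELISA with a medium-only blank, normalise to cell number, and take lysate and RNA from matched wells. PSA is your positive control. Use poly-D-lysine plates, as LNCaP cells lift easily during washes. Three independent experiments should fit into four weeks, including the pilot.

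If message and secreted protein fall with both drugs before cell numbers diverge, you have a good case for a requirement. Protein accumulating in the lysate would point to secretion instead. If the fall comes late, check whether arrest alone reproduces it using 1 µM palbociclib.

Little change despite receptor loss and a clear PSA drop could mean independence, or leftover message and protein already induced by serum androgens. In that case, test induction: give three days in charcoal-stripped serum, adding degrader or vehicle for the last 8 hours, then continue for 24 hours with or without 10 nM DHT. Check during your pilot that stripping lowers your protein and DHT restores it.

Should the degrader be delayed or work poorly, use two separate siRNAs at 10 to 20 nM, reading out at 48 to 72 hours. CRISPRi is the better backup if your line is already validated and the reviewer wants genetic evidence.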